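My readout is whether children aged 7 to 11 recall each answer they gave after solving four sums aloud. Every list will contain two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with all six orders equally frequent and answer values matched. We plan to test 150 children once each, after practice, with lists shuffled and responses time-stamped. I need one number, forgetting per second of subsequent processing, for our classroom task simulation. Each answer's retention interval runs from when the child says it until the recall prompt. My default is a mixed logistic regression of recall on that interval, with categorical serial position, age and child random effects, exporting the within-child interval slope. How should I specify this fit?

Let's see what makes that interval vary. Once serial position and child are accounted for, it mostly reflects how many long sums follow the answer. That sounds like what you want, but every list has exactly two long sums, so what follows an answer also tells us about what came earlier.

Take the first position. A short sum there is always followed by two long ones, and a long sum by only one. The longer interval therefore always belongs to an answer from a short sum. If long sums leave competing intermediate totals, their answers could be harder to recall, masking real forgetting. If the extra effort strengthens memory, forgetting would be exaggerated. Matching answer values and balancing the six orders won't break that link.

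Could we just add the answer's own sum length? Then the information comes from the middle positions, where more long sums afterwards means exactly that many fewer beforehand. Earlier work could plausibly affect encoding too, through interference or the strain of holding previous answers. And we can't adjust for both, because the preceding, current and subsequent long sums always total two.

The time stamps would still let that model run, since solving times fluctuate. But the slope would then rest on hesitations, and a child may hesitate because attention has lapsed or because she is rehearsing. I wouldn't export that as the cost of another second of processing, and having 150 children doesn't remove the ambiguity.

Since you haven't tested anyone yet, I'd change the lists before fitting anything. Make each position independently short or long, balancing all sixteen patterns across the sample. Then fit your logistic model with the interval centred within child, categorical position, age, own sum length and number of preceding long sums, plus child random intercepts and interval slopes. Later processing now varies by design with earlier work held fixed. Export that within-child slope, with its uncertainty, as the change in log-odds of recall per second.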